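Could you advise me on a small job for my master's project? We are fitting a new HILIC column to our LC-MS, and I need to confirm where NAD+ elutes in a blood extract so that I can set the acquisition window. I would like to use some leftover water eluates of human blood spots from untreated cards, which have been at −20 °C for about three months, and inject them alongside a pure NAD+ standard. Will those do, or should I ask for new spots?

Those will do. Eluates like yours become a problem when someone wants the donor's NAD+ concentration, because a couple of months frozen in water raises the measured value by a factor of roughly 1.5 to nearly 3. For that purpose you would need new extracts, analysed immediately or mixed with two volumes of acetonitrile before freezing. You only want to know when the peak comes off the column, and that does not depend on how much NAD+ the blood originally held.

1. Condition and equilibrate the column according to the manufacturer's instructions, using the mobile phases and temperature you intend to use for real samples.

2. Thaw two or three eluates on ice. Precipitate the protein with acetonitrile as your usual preparation requires, centrifuge, and transfer the clear supernatant to vials.

3. Make up fresh standard in the same final solvent. HILIC is sensitive to the water content of the injection, so a mismatch can distort or shift a peak.

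4. Inject a blank, then inject the standard repeatedly until its retention time is steady.

5. Run the extracts at the same injection volume. Look for a peak at the standard's retention time, and check that its quantifier and qualifier ions appear in the expected ratio.

6. Spike a little standard into one extract and inject it again. The candidate peak should grow and remain a single peak. If it is broad or overloaded, dilute the sample in the same solvent and repeat.

7. Finish with another standard and a blank to check for drift and carryover.

Record the retention time in both standard and extract, and make the window wide enough to cover the whole peak and the variation between injections. There is no need to ask anyone for more blood, so go ahead with the leftovers.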